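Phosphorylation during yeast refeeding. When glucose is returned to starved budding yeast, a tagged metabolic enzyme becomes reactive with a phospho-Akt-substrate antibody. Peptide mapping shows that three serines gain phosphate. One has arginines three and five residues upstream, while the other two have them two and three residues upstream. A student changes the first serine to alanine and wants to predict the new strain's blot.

The band should persist, although it may weaken. Matching the advertised motif picks out only the first serine, but the antibody can also bind PKA-type sites that lack the arginine at −5. All three serines are therefore candidates. Blot wild type, each single mutant and their combinations before and after refeeding. Divide each phospho-signal by total recovered enzyme, then subtract the starved value from the refed value. Expect to need combined substitutions before this difference falls to background. How much any single mutant retains must be measured, since motif fit cannot predict it.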